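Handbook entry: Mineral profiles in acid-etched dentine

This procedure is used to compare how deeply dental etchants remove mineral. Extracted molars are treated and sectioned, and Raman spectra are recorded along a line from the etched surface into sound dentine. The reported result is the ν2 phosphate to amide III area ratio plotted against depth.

1. Remove fluorescence and select 375–500 cm⁻¹. Anchor any further linear baseline at 370–378 and 495–505 cm⁻¹. Never anchor within 380–410 cm⁻¹, where collagenous matrix has a shoulder, because that removes true phosphate signal.

2. Model the average spectrum with five non-negative Gaussians. Hold one within 388–397 cm⁻¹ to capture the shoulder. Start four at 420, 430, 450 and 460 cm⁻¹ for phosphate, restricting their widths to keep them off it.

3. Fit each depth with positions and widths close to the average's, which steadies weak spectra.

4. Total only the four phosphate areas (1.0645 × height × full width at half maximum), then divide by amide III. Plain integration would report exposed collagen as surviving mineral and understate the loss.

5. Verify the separation. Residuals should be featureless around the shoulder, totals should withstand changed starting values, and the organic area should parallel amide III.

6. Measure an EDTA-demineralised slice, because this procedure rests on limited work in bone. Scaled to your amide III band, its spectrum reveals any matrix signal still under the phosphate.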